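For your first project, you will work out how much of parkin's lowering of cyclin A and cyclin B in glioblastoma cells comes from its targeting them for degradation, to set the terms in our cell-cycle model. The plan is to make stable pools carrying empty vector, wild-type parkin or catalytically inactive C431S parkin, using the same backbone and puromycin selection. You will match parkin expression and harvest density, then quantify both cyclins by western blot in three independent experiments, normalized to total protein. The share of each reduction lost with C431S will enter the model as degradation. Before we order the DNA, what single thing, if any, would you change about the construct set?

The shared backbone, matched expression and total-protein normalization deal with vector, dose and loading effects, and pools average out integration sites. C431S can trap ubiquitin as an oxyester, but it does not pass it to substrates, so it is a reasonable test of whether a reduction needs ligase activity.

Equating that dependence with degradation requires more. A comparison of active and dead ligase measures turnover when the substrate is made at the same rate in both lines. Cyclins A and B are poor candidates for that assumption, because their transcription is low in G1 and rises toward G2. Parkin can slow G1 progression and has been linked to turnover of upstream regulators, including cyclin E. It is also described as a transcriptional regulator, and a mutation in its RING2 domain cannot be assumed to leave that function intact.

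Suppose, for illustration, that wild-type parkin lowers the S/G2 fraction from 40% to 20% through an upstream target, while C431S does nothing. Both cyclins fall by about half on the blot, the mutant loses the whole effect, and the model assigns 100% to degradation even though parkin has touched neither protein. Matching harvest density does not match cell-cycle phase, and three replicates would reproduce the error. Substituting C431A or another inactive allele would leave the same ambiguity.

The construct set therefore needs a readout that separates cyclin loss from cyclin synthesis. The one change is to add a stability reporter for each cyclin to all three pools: a weakly, constitutively expressed fluorescent cyclin fusion, with a second colour translated from the same transcript. Their ratio cancels transcription and reports relative stability. Compare it within matched cell-cycle phases, since normal APC/C activity in G1 would otherwise mimic parkin targeting, and calibrate it with a short chase to obtain the model's rate constants. Without that addition, there is a substantial risk of entering reduced synthesis and G1 accumulation as degradation.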